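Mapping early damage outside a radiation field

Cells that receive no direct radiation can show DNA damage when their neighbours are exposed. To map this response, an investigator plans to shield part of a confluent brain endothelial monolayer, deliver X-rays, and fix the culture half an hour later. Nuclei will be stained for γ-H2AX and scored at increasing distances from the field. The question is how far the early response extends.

Movement between exposure and fixation changes the shape of this profile. Counts roughly 1.5–3 mm outside the field are lower, relative to the border, in moved dishes than in stationary ones. The customary walk back to the incubator thus understates spread, although stirring the medium might seem likely to extend it. Unirradiated controls give no warning, because they contain no induced response.

The culture should stay exactly where it was irradiated until it has been fixed. Allow it to settle and rewarm beforehand, maintain temperature and pH with a heated stage and CO2-independent medium, and reserve the machine for the entire interval. Fixed dishes may travel.

Whether other cell types or later endpoints are affected remains open. For these, compare carried and stationary dishes, each with shams, in at least three independent runs with matched medium, holding conditions and timing. Score the sham-subtracted percentage of positive nuclei blind, in a predetermined distant band, without scaling to the border. Accept transport when both groups clearly exceed shams and agree within a predetermined margin. Otherwise, fix in place.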